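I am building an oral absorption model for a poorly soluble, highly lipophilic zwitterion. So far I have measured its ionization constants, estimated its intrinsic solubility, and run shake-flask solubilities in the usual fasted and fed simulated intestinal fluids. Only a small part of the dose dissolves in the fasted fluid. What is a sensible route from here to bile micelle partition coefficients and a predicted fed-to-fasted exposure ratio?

Your fluids contain no fatty acid, which matters for this kind of molecule. Oleic acid can reduce fasted solubility by about half and move fed solubility severalfold either way, depending on pH. Your present data could thus give too much fasted exposure and too small a ratio. The evidence is retrospective and covers one compound, so establish the direction yourself.

1. Make two matched pairs of media. The standard pair contains taurocholate and phosphatidylcholine at 3 and 0.75 mM (fasted) and 15 and 3.75 mM (fed). The supplemented pair also contains oleic acid and cholesterol at 0.53 and 0.027 mg/mL (fasted) and 6.5 and 0.72 mg/mL (fed). Mix ethanolic stocks, evaporate, and redisperse in phosphate buffer, or acetate for pH 5.

2. Measure solubility at pH 6.5 in fasted media and at 5, 6.5 and 7 in fed media. Record final pH, and plan dilutions for fivefold changes either way. Use spare samples for oleic acid alone.

3. Fit each pair on its own, beginning with fasted pH 6.5 and fed pH 5. Use S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), with neutral and ionized aqueous solubilities S0 and Si, corresponding coefficients Kn and Ki, bile salt molarity B, and W = 55.6 M. Nothing here represents lipid composition, so pooling would blur real differences.

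4. Inspect residuals, particularly the fasted one. Use the other pH values to locate failures, and vary your estimated intrinsic solubility.

5. Simulate fasting and feeding with each set. Provisionally choose the supplemented set and test it against fasted clinical exposure, or report both if you have none. Fed agreement proves little when permeability limits absorption.

6. Compare cell permeability in fasted and fed media at equal pH, below saturation. If more micelles raise it, consider letting total concentration drive absorption.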